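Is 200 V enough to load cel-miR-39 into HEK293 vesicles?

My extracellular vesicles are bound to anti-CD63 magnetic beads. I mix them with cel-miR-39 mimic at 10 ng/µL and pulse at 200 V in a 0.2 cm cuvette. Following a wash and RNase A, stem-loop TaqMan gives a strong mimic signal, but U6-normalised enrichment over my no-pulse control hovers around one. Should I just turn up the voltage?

Accepted answer: A higher voltage may help, but fix that strong no-pulse signal first. Antibody beads adsorb mimic, and enough escapes washing and digestion to bury a real gain. Harsher cleanup is unlikely to uncover it.

Resuspend your washed beads in half the electroporation volume and **block with 25 µg/mL poly(A) RNA for 5 minutes at room temperature**. Only then add the rest of the buffer and your cel-miR-39. The poly(A) can stay, since your assay tolerates it. Its job is to reduce background, so don't expect it to increase uptake.

Now compare 0, 200 and 600 V, which give 0, 1 and 3 kV/cm in your cuvette. The last should load best. Use brief pulses after checking that buffer alone doesn't arc. Transfer into 5 mM EDTA, ice for 45 minutes, and digest and store all tubes alike.

These values come from a single experimental system. Keep an unblocked no-pulse tube to confirm that blocking raises the mimic Ct, and challenge pulsed material with detergent plus nuclease, since aggregates can pass for loading.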